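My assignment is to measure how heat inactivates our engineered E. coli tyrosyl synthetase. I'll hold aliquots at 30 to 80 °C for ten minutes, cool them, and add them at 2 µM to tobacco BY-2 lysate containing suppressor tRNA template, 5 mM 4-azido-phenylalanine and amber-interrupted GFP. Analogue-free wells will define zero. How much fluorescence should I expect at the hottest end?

Only one component gets heated, and it then joins an extract full of unheated enzymes of the same kind. When a preparation can supply a function itself, the response stops tracking the outside supply. Snail neurons in intact ganglia scarcely respond to added nitric oxide, because the tissue already makes it, probably in saturating amounts.

My internal supply would be tRNA charging by the lysate. It would put a floor under the curve, and since analogue-free wells would miss that floor, I might report a heat-resistant fraction that doesn't exist.

I should indeed expect some signal. With this analogue and tRNA, BY-2 lysate reads through amber codons without engineered enzyme, probably thanks to promiscuous tobacco synthetases. The evidence is too thin to predict how much. I'll make my baseline a reaction lacking only the synthetase, and attribute activity to an aliquot only when it reproducibly exceeds that. If baseline and unheated enzyme both approach an amber-free reference, I'll cut the analogue concentration before running the temperature series.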